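A protein chemist naturally assumes that a mild detergent leaves binding sites intact. However, it can detach one of two cysteines holding a heme group, possibly by separating subunits, so that the normal protein resembles a mutant.

A physiologist similarly trusts sorbitol as an inactive replacement for glucose. Yet isolated lymph vessels beat more slowly in it, even at equal osmolarity, perhaps because they metabolise it. Both workers have let a bulk ingredient change their subject.

**Exercise**

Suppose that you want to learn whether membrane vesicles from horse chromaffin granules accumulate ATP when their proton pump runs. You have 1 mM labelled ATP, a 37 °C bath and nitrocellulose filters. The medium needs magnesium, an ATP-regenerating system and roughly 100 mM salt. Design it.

**Solution**

The salt corresponds to the detergent and sorbitol: plentiful, and easily chosen by habit. If it inhibits, you could wrongly declare transport absent.

Bovine vesicles justify that suspicion. At 1 mM ATP, chloride above 50 mM nearly eliminates uptake despite a largely preserved membrane potential. Their chloride optimum increases with ATP, which remains unexplained.

Start with 5 mM KCl, 95 mM potassium gluconate, 5 mM magnesium acetate, HEPES, creatine phosphate and creatine kinase. Omit sulfate, phosphate and phosphoenolpyruvate, all inhibitors in cattle. Locate the horse optimum by exchanging gluconate for 0–100 mM chloride, subtracting concanamycin blanks, and locate it afresh for any new ATP concentration.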